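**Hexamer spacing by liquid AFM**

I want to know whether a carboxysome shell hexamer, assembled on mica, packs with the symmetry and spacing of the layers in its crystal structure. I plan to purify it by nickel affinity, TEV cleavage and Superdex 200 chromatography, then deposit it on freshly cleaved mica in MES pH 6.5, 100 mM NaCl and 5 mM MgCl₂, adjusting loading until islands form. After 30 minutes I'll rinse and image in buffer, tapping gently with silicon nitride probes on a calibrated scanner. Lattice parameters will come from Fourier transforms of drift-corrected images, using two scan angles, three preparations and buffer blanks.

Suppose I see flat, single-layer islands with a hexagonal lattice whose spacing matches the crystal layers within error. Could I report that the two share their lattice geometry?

Picture the protein on its way from the column to a spot in the Fourier transform. A leftover tag could alter the contacts between hexamer edges, but TEV cleavage addresses that, and gel filtration removes aggregates and most small contaminants. We may discard some protein that assembled early, yet that mainly costs yield, and our claim does not depend on recovering everything.

On mica, some hexamers join islands, while others stay dissolved or leave in the rinse. We therefore see the population that adsorbs and holds together. That would matter if we were estimating assembly efficiency, but the question concerns precisely those mica-bound sheets. Rinsing and imaging in buffer also avoid drying shrinkage and salt crystals, and island height distinguishes a single layer from stacks.

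Could something else supply the periodicity? Mica is hexagonal too, but its repeat is roughly half a nanometre, against roughly seven for these hexamers, so we could hardly confuse them. The blanks cover buffer deposits. Magnesium and the surface may encourage assembly, but that would not undo a measured match. The tip broadens individual features and can compress them, while leaving their repeat distance essentially unchanged. Drift and scanner error can distort that distance, and calibration, correction and two scan angles address both.

Finally, the transform reduces the image to repeat lengths and angles. Small islands broaden its peaks, which should appear in the quoted uncertainty. Those parameters do not tell us which face points upward or whether the side chains make identical contacts, but shared lattice geometry asserts neither, nor does it claim that the native shell packs this way.

I would go ahead as planned. With the result you describe, we could report that the layers on mica and in the crystal share hexagonal lattice geometry and spacing within measurement error. I am quite confident that the risk of an artefactual match is small.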